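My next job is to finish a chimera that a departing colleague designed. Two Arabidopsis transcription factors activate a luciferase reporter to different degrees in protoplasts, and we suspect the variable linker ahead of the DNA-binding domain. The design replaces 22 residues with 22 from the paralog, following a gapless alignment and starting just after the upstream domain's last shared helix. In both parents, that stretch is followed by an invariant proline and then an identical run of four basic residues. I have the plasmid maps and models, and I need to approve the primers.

A basic run beside the cut deserves a look before I sign off. An exchange of equal lengths causes trouble when the donor's run is longer than the recipient's. Its leading arginine or lysine can then be aligned as linker and end up extending the recipient's run, so a dim reporter would have two possible causes. In that case I would match the runs at both ends, open a gap within the shorter, and cut before them even if the protein changed size.

My two runs, however, are the same four residues, and the invariant proline fixes where each begins. The exchanged stretch stops before that proline. Nothing from the donor can lengthen the run or alter its charge, and aligning the runs by hand would give me the alignment I already have.

I will approve the primers without adding boundary variants. After sequencing the clone, I will transfect it alongside both parents and check that protein levels are comparable. If luciferase output shifts, I can attribute that to the exchanged linker.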